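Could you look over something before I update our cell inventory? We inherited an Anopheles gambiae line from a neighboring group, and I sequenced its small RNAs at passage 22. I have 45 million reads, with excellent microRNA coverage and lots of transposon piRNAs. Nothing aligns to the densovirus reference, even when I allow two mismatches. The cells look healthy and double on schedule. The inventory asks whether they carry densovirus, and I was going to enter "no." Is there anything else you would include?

The customary approach is to align a good library and call the cells clean if nothing matches, but that can pass an infected culture. Mosquito cells can carry densovirus indefinitely, grow normally and make essentially no small RNAs from it, even when another stock of that line makes plenty. Your host reads prove that the library worked. They cannot prove that this virus would have appeared in it, and more reads will not reveal molecules the cells never made.

Here is the plan I would follow.

1. For today, enter "undetermined; no viral small RNAs detected."
2. Test your own flask by RT-PCR, which is the step that matters most. Prepare random-primed cDNA from total RNA, then amplify two separate densoviral regions and a host gene such as ribosomal protein S7. Run known positive and no-template controls alongside.
3. Do this on three portions of the RNA: one untreated, one given DNase and one given RNase. Include tubes lacking reverse transcriptase, as the viral DNA genome can follow RNA through extraction. DNase-resistant signal that depends on reverse transcription means transcripts. RNase-resistant signal means DNA, and PCR on a DNA extract offers a second check.
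4. Should any viral small RNAs turn up later, plot the 18–23 nt and 24–32 nt classes by strand and position. Reads peaking at 21 nt on both strands point toward processed double-stranded RNA, whereas localized antisense piRNAs may reflect an integrated fragment.
5. Look for agreement between your amplicons. An integrated fragment can amplify too, so if you suspect one, try regions beyond any piRNA-producing stretch.
6. Update the inventory, listing the sequencing observation separately. A confirmed positive overrides the empty alignment. A negative with working controls earns "virus not detected."

Few such misses are documented, so I cannot give you odds for your flask. The PCR will be far more informative than my guess.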